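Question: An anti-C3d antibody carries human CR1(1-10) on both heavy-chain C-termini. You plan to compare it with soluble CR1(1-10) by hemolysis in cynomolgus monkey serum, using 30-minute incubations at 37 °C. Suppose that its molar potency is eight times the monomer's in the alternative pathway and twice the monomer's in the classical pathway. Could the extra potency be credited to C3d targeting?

Model answer: The comparison adds an address to the inhibitor, but it also couples two inhibitory units. Coupling alone can produce a large gain on a densely populated surface, since either unit, once bound, keeps the other among fresh targets. A gain beyond twofold therefore needs no help from the address.

Here both CR1 units could be engaging adjacent C3b molecules. Crediting the excess to C3d recognition would overstate the evidence for targeting.

That conclusion is not justified. In human serum, such fusions exceed the monomer about 6- to 12-fold in the alternative pathway, probably through bivalent C3b binding, without similar classical synergy. The supposed result resembles this, although the explanation is only a suspicion in monkey serum, where each pathway needs its own measured expectation. Titrate a single-CR1 fusion and an untargeted bivalent Fc fusion alongside the original pair, in both pathways. If valency is responsible, the Fc fusion should keep much of the alternative-pathway advantage and the single-CR1 fusion should lose it. Confirm that the parent antibody does not inhibit, and measure C3d binding separately.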